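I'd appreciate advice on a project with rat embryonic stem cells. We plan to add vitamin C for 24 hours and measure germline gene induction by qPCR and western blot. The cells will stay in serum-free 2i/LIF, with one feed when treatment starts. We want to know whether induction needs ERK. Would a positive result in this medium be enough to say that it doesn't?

No, it wouldn't. Mouse E14Tg2a cells regain phospho-ERK from about eight hours in that medium, and CHIR99021 raises it even with MEK inhibitor present. They also retain Nanog autorepression in 2i while losing it under PD0325901 alone. I suspect the regained ERK activity is what keeps that repression going.

The preferred mouse test is 1 µM PD0325901 in serum/LIF, where suppression lasts through 24 hours. Even mouse results vary from one laboratory to another, so treat the transfer to rat as a pilot.

Try adapting cells for two passages to serum/LIF with and without PD0325901. Watch their identity closely, since rat cells differentiate readily in serum. Blot these cultures and your 2i cultures for phospho-ERK and total ERK together, 2 and 24 hours after feeding. If no healthy culture stays suppressed, try more PD0325901 or extra feeds and blot again. Then compare vitamin C with vehicle within each usable medium.

Run the pilot first, and make the claim only if undifferentiated cells induce those genes with phospho-ERK suppressed for the whole day.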